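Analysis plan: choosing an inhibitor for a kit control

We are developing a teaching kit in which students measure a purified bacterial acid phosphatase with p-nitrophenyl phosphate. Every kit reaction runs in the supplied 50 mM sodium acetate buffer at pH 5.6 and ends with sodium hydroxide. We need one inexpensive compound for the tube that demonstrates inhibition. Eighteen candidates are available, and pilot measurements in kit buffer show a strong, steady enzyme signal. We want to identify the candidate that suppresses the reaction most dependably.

Inhibition measured for an acid phosphatase belongs to the pH at which it was measured. A ligand can have little effect, or even stimulate, at the acidic optimum and yet inhibit at pH 8. A general search for inhibitors therefore needs both conditions before rejecting anything. Here the chosen compound will only ever act in the supplied pH 5.6 buffer, and the hydroxide merely ends the reaction. We will accordingly screen at pH 5.6 alone.

1. We will prepare all reactions in kit buffer, checking that the compound stocks do not shift its pH. Vehicle controls will receive the same amount of solvent.

2. Beginning with 15 nM enzyme and 1 mM substrate, we will confirm that product accumulates linearly over the classroom incubation time, and reduce the enzyme if it does not.

3. Each candidate will be tested in triplicate at 100 µM, and also at 1 mM where solubility permits. Each will have its own enzyme-free blank.

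4. At timed intervals, we will transfer 60 µL into 100 µL of 3 M NaOH and read absorbance at 405 nm. This stops the enzyme and develops the nitrophenol colour.

5. We will subtract the blanks, fit slopes and calculate fractional activity as the slope with compound divided by the slope with vehicle.

6. Candidates that reproducibly lower activity beyond the spread of the controls will advance. Inactive and stimulatory compounds will be dropped, since neither can demonstrate inhibition in this kit.

7. For the leading candidates, we will vary both substrate concentration, S, and inhibitor concentration, I. We will compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives, so that the student handout describes the behaviour correctly.

8. We will select the cheapest safe compound that gives an obvious reduction at the kit's substrate concentration, and verify it on another day with fresh reagents.

The report will state that the ranking applies at pH 5.6.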